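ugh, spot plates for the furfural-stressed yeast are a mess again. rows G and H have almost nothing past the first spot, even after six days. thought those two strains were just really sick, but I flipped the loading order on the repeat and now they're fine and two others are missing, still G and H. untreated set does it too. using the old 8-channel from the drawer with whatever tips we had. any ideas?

My bet is that the two channels serving G and H aren't picking up or transferring properly, most likely because those tips don't seal. The problem follows position and shows up without furfural, which clears the strains and the stress. If you use the same pipette for the dilutions, the shortfall compounds at every step, so you get a first spot and little else.

Draw up dyed water at your transfer volume, compare the levels in all eight tips, and hold it upright for 20 seconds to watch for drips. Then work through these:

1. The tips may fit badly. Press G and H on individually, or try the manufacturer's tips. If the levels even out, switching tips should fix it.
2. Those channels may have worn seals or damaged cones. If they still run low or drip with the right tips, replace any cone O-rings or send it for service.
3. You may be tilting the pipette, so one end misses the liquid or the agar. Suspect this if it fills evenly from a deep reservoir but not from your wells. Hold it level and keep every tip submerged.

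To confirm, run a dye dilution series with the pipette turned around. If the fault moves to A and B, it's the pipette or its tip fit.

For the next run, borrow a good multichannel with matching tips, or use a single channel. Make fresh dilutions, since the old ones are suspect too. Start all strains at the same OD600, around 0.5 to 1, and transfer 20 µL into 180 µL, mixing well and changing tips at each step. Remix just before spotting because yeast settles fast, then put 3 to 5 µL on well-dried plates and check that all eight drops land.

I'd repeat the whole comparison, since the other channels could be off by less obvious amounts. Putting wild type in both A and H once will show you it's fixed.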